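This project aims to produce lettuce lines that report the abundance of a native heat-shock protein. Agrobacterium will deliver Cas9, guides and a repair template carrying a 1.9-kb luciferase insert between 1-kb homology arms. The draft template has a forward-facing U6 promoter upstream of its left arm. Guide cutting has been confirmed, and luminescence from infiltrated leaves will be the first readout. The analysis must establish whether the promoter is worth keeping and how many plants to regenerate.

Evaluate the promoter at both ends of the template before judging it. The comparison will include the draft, a promoterless version, and a version with U6 outside the right arm, reading antisense to the insert. One placement can be useless while the other helps severalfold, so testing the draft alone could wrongly eliminate U6.

Keep everything else matched. Each whole module will be flanked by guide sites for release from the T-DNA, and all will use the same nuclease, guides and intron-containing, in-frame reporter.

The primary outcome is each template's activity at two days divided by the promoterless activity in the same experiment. Report these ratios for at least three independent experiments. A ratio near one counts against that position and orientation only. Possible early termination is no reason to replace U6, since opening the duplex may not need a complete transcript.

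Advance the template with the best reproducible ratio. If lettuce infiltration proves unworkable, use the right-end reverse design, because a promoterless template may yield no stable lines.

If more efficiency is needed, consider staggered-cutting vCas9 and donor tethering. Tethering requires piggyBac terminal repeats around the donor and integration-defective transposase fused to the Cas9 C-terminus. Measure any combination directly, since the gains do not multiply.

Set the regeneration target at n = ln(0.05)/ln(1−p), where p is the expected stable knock-in frequency. An assumed 3% calls for about 100 plants to give a 95% chance of at least one event. Accept a line only after sequencing both junctions from outside the arms, verifying the full insert and checking segregation in progeny.

Evidence for the placement effect is narrow, and this lettuce locus may favor a different end. Our design does not separate position from orientation, and we will not attribute a gain to transcription without an inactive-promoter control.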